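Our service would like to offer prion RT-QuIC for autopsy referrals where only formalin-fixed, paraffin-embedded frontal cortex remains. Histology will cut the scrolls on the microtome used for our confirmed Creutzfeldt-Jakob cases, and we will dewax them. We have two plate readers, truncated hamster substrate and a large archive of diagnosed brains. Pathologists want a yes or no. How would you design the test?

You will be looking for diminished activity with an amplifier, using equipment that also handles true positives. That combination tempts people to load as much as possible and believe whatever rises, although stray material and background reactions can look just like a weak true signal.

For you, the stray material would be prions on the microtome, and the tempting loads are 10⁻² and 10⁻³ tissue. Dewaxed brain generally escapes inhibition there, but negatives can react, risking a false diagnosis. Why this happens in some laboratories and not in others hasn't been established.

Ask histology for two unused blades per block, the first to remove the exposed surface and the second for your scrolls. From the archive, take dozens of matched negatives and positives of varying strength, and titrate from 10⁻² to 10⁻⁸. Have reactive negatives cleanly recut, then select one reporting dilution for best separation. I would start with 10⁻⁴ tissue, remembering that a 10% homogenate needs only a further 1:1,000.

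Average each sample's four well maxima, and put the cutoff five standard deviations above the mean of the negatives. Report yes when the average clears it and at least two wells rise. If just one rises, add four wells and judge all eight. Request a clean recut as well, because a random reaction may not return but carry-over can.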